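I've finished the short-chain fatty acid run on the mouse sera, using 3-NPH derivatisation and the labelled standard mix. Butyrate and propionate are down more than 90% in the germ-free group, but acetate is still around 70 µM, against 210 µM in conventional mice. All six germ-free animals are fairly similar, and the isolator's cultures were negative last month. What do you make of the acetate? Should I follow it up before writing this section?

That acetate is what I'd expect, and you can write the section. Butyrate and propionate come almost entirely from gut fermentation, but mice make their own acetate, through acetyl-CoA hydrolysis, deacetylation reactions and pyruvate metabolism, and get some from the diet. Retaining a third of the conventional level is quite reasonable. With the other two acids down over 90%, six similar animals and negative cultures, nothing suggests colonisation.

The one thing to look at is the procedural blank from this run, since acetate is common in solvents and reagents, and labelled standards don't correct for that background. If the blank is small beside 70 µM, you're done. If it's appreciable and consistent, correct both groups, provided your calibration hasn't already accounted for it. If you didn't include one, take three water aliquots through the derivatisation with the same reagents. Any shared background would mean you're slightly understating the fold difference.

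Report absolute concentrations with the individual animals plotted, and give any butyrate or propionate values below the quantification limit as such. For the text, you could say: "Serum propionate and butyrate were more than 90% lower in germ-free mice, whereas acetate was approximately 67% lower, consistent with host and dietary contributions to circulating acetate."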